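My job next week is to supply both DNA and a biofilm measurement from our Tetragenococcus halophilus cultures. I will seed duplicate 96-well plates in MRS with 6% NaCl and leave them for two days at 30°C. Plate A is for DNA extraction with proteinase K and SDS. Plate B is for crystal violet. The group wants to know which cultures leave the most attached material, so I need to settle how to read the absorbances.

Proteinase K with SDS makes me pause with this organism. When its two-day-old biofilms, grown in 6% salt, sit for a day with that preparation, they stain darker than with Tris alone. Periodate raises the signal too. In such wells I couldn't equate more colour with more biofilm, because the reading depends on dye binding as well as on what stays through the washes.

But that requires the stained biofilm to have been treated. My protease and detergent go into plate A, and all my absorbances come from plate B. Those wells never meet either substance, so the ordinary reading holds, and there is no treatment buffer for me to match.

This is my order of work.

1. I'll seed both plates from the same inocula in the same layout, with replicate wells and uninoculated medium blanks, and incubate them together.
2. At 48 hours, I'll take plate A through our normal extraction, labelling each DNA sample by its culture and well.
3. At the same time, I'll remove the medium from plate B and wash away unattached cells, handling all wells equally gently.
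4. I'll stain plate B with crystal violet for our standard time, rinse off the free dye and let it dry.
5. I'll dissolve the bound dye in our usual solvent, using the same volume in every well, and read it at our usual wavelength.
6. I'll subtract the mean blank from each reading, then calculate the mean and spread for each culture.
7. I'll enter those values beside the corresponding DNA samples, noting that they come from the duplicate plate.

If one culture gives a higher corrected absorbance than another, I can describe it as having more attached biomass. I'll run the two plates as planned and rank the cultures directly from plate B.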